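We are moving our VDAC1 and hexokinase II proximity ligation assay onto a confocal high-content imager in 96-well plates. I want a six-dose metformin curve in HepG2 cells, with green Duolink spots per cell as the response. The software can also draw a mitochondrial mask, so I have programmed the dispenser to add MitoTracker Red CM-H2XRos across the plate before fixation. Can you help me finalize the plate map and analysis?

Most people would start by staining the whole plate and reading everything from each well. However, this dye can reduce proximity ligation spots. Its uptake depends on membrane potential, which may vary with metformin dose, so the loss could distort your curve.

1. Assign matched counting and localization wells to every dose, including vehicle.
2. Reprogram the dispenser to skip the counting wells and negative controls. Load localization wells at 500 nM for 30 minutes, then fix and assay the whole plate together.
3. Fit the curve only to dye-free wells. Use whole-cell maximum projections, one threshold set from the negatives, and total spots divided by nuclei.
4. Confirm location in single planes from stained wells.
5. Measure mitochondrial content in those wells, or by immunofluorescence in spare wells if potential shifts. If content varies, also divide mean dye-free spots per cell by mean content per cell.

This effect is thinly documented. To check it on your plates, image both well types identically and calculate 1 − (stained ÷ unstained spots per cell) at each dose.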